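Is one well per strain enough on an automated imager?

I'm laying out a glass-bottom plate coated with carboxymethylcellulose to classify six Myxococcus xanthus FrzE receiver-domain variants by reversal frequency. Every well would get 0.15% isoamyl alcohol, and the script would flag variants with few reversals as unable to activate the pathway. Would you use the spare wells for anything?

Spend them on doses. That domain is a brake, and disabling it makes cells reverse more than wild type at low stimulus but stop at your concentration. Your script could therefore label a lost inhibitor as failed activation.

Give every variant, wild type and a pathway null four wells each, containing zero, a quarter, half and all of your 0.15%. That takes 32 wells per replicate. Check that cells are moving, and inspect each curve, since variants may differ. Classify any that begin above wild type and finish below it as having lost the brake, with high-dose collapse.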